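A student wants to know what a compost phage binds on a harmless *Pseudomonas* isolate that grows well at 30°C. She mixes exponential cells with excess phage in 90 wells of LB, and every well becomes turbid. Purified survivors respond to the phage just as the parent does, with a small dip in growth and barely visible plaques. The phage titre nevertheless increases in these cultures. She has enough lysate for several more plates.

**1. Why did she recover no mutants?**

Sensitive cells survived and swamped any mutants. One likely cause is that they display too little receptor in LB. A phage can multiply on a minority of cells without clearing the culture. The polysaccharide Psl, which LUZ24-like phages use on strain PAO1, illustrates this: it is roughly tenfold scarcer on exponential cells in LB than in acetate minimal medium. Picking more survivors would mostly yield more parental cells.

**2. What should she do before selecting again?**

She should find a medium in which the parent clears. Starting from 10⁵ CFU/mL, she follows optical density for 24 hours, with and without phage at a multiplicity of 1. She includes LB and MOPS medium with 20 mM acetate, calcium and iron, using cells at the growth phase she will infect. She divides each infected curve's area by its control's and chooses a low ratio with visible clearing. That medium then serves for precultures, selection, purification and retesting.

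This comes before genetically sensitising the host, which can change which mutants appear. The evidence is correlational, covers few phages and is mixed across laboratories, so her curves must show whether it applies.

**3. How does she then identify the receptor?**

She grows cells to OD600 0.5, dilutes them, and gives each of 90 wells 10⁴–10⁵ cells and 10⁸ PFU in 200 µL. She seals and shakes the plate, allowing 36–48 hours in minimal medium. She adjusts the cells per well, N, until the number of clear wells, K, is 20–80. Mutant frequency is −ln(K/90)/N.

She streaks survivors from independent cultures three times, confirms resistance, and sequences them with the parent. Finally, she measures free phage after ten minutes at a multiplicity of 0.01. Receptor mutants should leave nearly all unbound, and complementation should restore adsorption and plaquing.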